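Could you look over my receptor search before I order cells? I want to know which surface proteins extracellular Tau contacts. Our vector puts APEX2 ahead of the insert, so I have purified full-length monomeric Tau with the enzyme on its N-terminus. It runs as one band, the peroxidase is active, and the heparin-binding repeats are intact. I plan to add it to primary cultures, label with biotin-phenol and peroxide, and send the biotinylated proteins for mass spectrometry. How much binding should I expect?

You may get none above background. APEX2 on Tau's N-terminus can abolish surface binding despite intact repeats, apparently by covering a membrane-binding region at that end. Your search could come back empty even if the cells have a receptor, and you cannot count on more protein or a longer linker to fix it.

Make the C-terminal fusion, then compare it with your present protein and free APEX2 on a neuroblastoma line. Apply matched molar doses bracketing 200 nM for 30 minutes at 4 °C in serum-free medium. Wash cold and immunoblot the retained protein beside the inputs. At each dose, calculate net binding as fusion signal minus free enzyme signal.

Take forward the fusion whose net binding rises with dose, most likely the C-terminal one. If neither rises, test untagged Tau before blaming the cells. Then label your primary cultures, select proteins enriched over free APEX2, and confirm them using Tau without the enzyme.

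Masking has not been shown directly, and the evidence covers one cell line, so let your own comparison decide.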